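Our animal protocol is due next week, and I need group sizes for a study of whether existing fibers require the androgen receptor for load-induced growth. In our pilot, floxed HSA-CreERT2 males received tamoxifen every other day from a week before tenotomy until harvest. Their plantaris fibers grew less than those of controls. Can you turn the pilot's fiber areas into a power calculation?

That pilot may exaggerate the effect you want to detect. Once tenotomy wakes satellite cells, HSA-CreERT2 can no longer be assumed fiber-specific, because tamoxifen seems also to trigger deletion in their differentiating offspring, likely before they fuse. If half your difference came from those cells, you would need roughly four times as many mice.

Request a fresh pilot with five daily doses ending fourteen days before tenotomy and none afterward. Establish recombination efficiency, e, in unoperated muscle. Since reports conflict and the evidence is slim, also test sorted myogenic cells, differentiating ones included, three to seven days after surgery. Wait longer before operating if they show tamoxifen-dependent deletion.

Let fusion restore what expression it will, and quantify that by in situ hybridization. The intact myonuclear fraction is about 1 − e × N0/N1, with N0 and N1 the sham and overloaded nuclear counts per fiber.

Then power the genotype-by-load interaction using the new between-mouse variance in fiber area and the smallest effect worth finding. Extensive re-expression would leave a null result unresolved at any sample size.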